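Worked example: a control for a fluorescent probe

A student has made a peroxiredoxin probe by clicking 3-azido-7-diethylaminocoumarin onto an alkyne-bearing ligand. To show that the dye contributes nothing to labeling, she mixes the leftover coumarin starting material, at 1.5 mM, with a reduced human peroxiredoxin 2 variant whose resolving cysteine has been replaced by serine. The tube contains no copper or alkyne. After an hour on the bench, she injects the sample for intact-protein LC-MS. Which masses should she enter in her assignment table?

The leftover dye still carries an azide on its aromatic ring system, a group that the finished triazole probe lacks. At millimolar concentration, it can modify the reactive peroxidatic thiol within an hour at room temperature. A table containing only the parent would overlook that reaction.

She should enter three shifts from the reduced mass. The first is 0 Da, for whatever protein remains unmodified. The second is the sulfenamide formed when thiol and azide join and release nitrogen, at 258.28 − 28.01 = +230.27 Da. The third is sulfur loss at −32.06 Da, which requires a deconvolution window reaching below the parent and should not be confused with dehydroalanine at −34.08 Da. She need not expect an adduct that keeps its azide.

The supporting evidence is narrow and does not say which peak will be largest. Vehicle-treated and thiol-blocked samples will show whether the new peaks depend on the dye and the free cysteine. To answer her original question about the fluorophore, she should repeat the control with the corresponding aminocoumarin.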